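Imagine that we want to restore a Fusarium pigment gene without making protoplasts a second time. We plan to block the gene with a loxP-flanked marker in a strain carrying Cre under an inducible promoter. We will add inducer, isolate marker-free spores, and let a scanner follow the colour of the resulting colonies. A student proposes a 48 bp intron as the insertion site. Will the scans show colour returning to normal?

You cannot count on it. Ask what remains in the chromosome. Whether Cre comes from a tube or from an inducible gene, it leaves the same 34 bp loxP site. In Fusarium, that scar in a short intron can substantially impair the gene, even if you carefully spare the donor, branch point and acceptor. Your scanner could be recording a weakened allele while you blame poor induction.

Now move the insertion to just upstream of the start codon. The full cassette still turns the gene off, but the intron is untouched, and the scar allows much better recovery. That one design choice is what I most want you to remember.

Results do differ between labs, so check your own gene. Confirm excision by PCR, then scan equal plugs of the excisant, the wild type and the blocked parent together. Compare when colour starts as well as how strong it becomes.

Tell the student to insert about 7 bp before the start codon, expect colour to be largely restored, and change sites if the excisant clearly trails the wild type.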